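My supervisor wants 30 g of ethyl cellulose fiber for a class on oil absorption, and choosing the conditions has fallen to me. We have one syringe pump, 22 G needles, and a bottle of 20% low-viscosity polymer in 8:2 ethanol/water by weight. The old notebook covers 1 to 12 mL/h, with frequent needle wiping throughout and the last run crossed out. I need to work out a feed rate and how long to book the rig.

At 1 mL/h I would get around 0.2 g/h, which means 150 hours of spinning. The crossed-out run tempts me to accept that, but the notebook ends just where this solution behaves worst. It should recover at much higher flow and run steadily at 100–150 mL/h.

Would that simply make a puddle? It should not. The likely explanation is that fresh solution arrives too quickly to crust over the tip, and the polymer then precipitates as ethanol leaves the jet. That mechanism is unproven, and the rates come from a single rig, so I need my own screen.

First, I will set up in the fume hood with a grounded collector, because of the vapor. I must check the pump against the back pressure, as stalling is possible above 150 mL/h. I will use 15 kV over 20 cm at about 25 °C and 40% humidity. The needle will point down, since sideways spinning can clump fibers at middling rates.

Next, I will run 1, 10, 30, 60, 100, and 150 mL/h. Stop-start jetting at 30 or 60 is no reason to quit. Neither is losing sight of the cone, which sits inside the needle in the range I want.

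Each ten-minute collection gets vacuum-dried and weighed. My yield is m/(Q × t × c), with m the dry grams, Q the rate in mL/h, t one sixth of an hour, and c the grams of polymer per milliliter of solution.

Then I will measure widths and look for beads under the electron microscope, cutting some fibers in liquid nitrogen to expose the pores. I will keep the fastest setting that gives steady jetting and distinct, bead-free fibers on repeat runs.

The product should be weak, porous microfiber, more uniform than our old material. At roughly 25 g/h, one afternoon would cover production.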